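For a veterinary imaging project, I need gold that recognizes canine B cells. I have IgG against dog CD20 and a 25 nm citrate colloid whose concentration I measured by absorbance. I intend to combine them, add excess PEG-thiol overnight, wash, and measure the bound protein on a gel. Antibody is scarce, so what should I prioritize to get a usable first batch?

Put a sulfur-terminated linker on the IgG before it meets gold. Use 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate at 2.5 per antibody, overnight at 4 °C and pH 8.6. Offer about ten antibodies per particle for two hours, then continue as planned. Approximately five should persist.

Without that anchor, your overnight thiol treatment and washes may leave none detectable, probably through displacement. Adding antibody first and below saturation is no safeguard. The evidence is limited and labs disagree, so spare a little unmodified IgG for an identically processed control on your gel.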